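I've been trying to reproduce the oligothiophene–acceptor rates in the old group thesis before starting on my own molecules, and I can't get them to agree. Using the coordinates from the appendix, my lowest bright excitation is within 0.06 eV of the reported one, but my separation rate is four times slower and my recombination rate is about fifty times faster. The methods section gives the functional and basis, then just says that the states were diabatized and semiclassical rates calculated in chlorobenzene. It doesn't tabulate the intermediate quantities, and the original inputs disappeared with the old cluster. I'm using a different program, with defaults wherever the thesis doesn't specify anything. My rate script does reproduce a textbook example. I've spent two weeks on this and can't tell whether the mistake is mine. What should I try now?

My best bet is that your reorganization energy is larger than the author's. That slows separation in the normal region and accelerates recombination in the inverted region, while leaving the bright excitation untouched. It could easily be an unstated convention rather than your mistake.

Try these in order:

1. Using only your script, hold the couplings and driving forces fixed and lower both reorganization energies in 0.05 eV steps, by up to 0.5 eV. If one shift recovers both rates, examine the solvent term, especially the radii and donor–acceptor distance. Chlorobenzene's static and optical dielectric constants should be about 5.7 and 2.32.
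2. Compare classical Marcus with Marcus–Levich–Jortner, using one mode near 1500 cm⁻¹. Both get called semiclassical, and the latter gives much faster deeply inverted rates. Avoid counting the internal reorganization twice.
3. Check the charge-transfer energy with state-specific equilibrium solvation. Default linear response can leave it several tenths of an eV too high.
4. Compare diabatization schemes, including two-state and multistate versions. Couplings alone would need to be half the author's for separation and seven times theirs for recombination. A two-state default can inflate the recombination coupling when nearby local excitations mix into the charge-transfer state. This doesn't happen in every system, so check by diabatizing the ground state and all low-lying excited states together.

Test any match on a second thesis molecule, since two rates are easily fitted by accident. If nothing works within two days, check related papers' supporting information and email the author, then benchmark against a fully documented system and move on.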